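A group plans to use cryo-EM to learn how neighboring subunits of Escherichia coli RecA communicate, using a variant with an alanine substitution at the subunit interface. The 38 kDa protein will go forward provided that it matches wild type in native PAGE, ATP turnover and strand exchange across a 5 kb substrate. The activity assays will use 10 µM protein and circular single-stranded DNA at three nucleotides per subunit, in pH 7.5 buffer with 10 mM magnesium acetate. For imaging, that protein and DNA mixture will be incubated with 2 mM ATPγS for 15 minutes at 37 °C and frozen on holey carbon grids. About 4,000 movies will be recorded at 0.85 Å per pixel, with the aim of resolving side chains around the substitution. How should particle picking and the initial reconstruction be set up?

We should first settle what will be on the grid. A lone 38 kDa protein would be a difficult target, but RecA with single-stranded DNA, magnesium and ATPγS normally forms long helical filaments.

Could the interface substitution leave us with monomers or rings instead? Native PAGE alone wouldn't settle that, but we only proceed if ATP turnover and strand exchange across 5 kb match wild type, and those require functional filaments. Could assembly fail at the imaging concentration? We are freezing the same protein and DNA mixture, and ATPγS generally stabilizes the extended filament. Nor is circular DNA an obstacle, since short stretches of a large circle are nearly straight.

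So we should use standard helical processing. We would trace filaments and extract overlapping segments, keeping their in-plane directions as alignment priors. With a pitch near 95 Å and about 6.2 subunits per turn, our starting rise is 95/6.2, or about 15.3 Å, and our right-handed twist is 360/6.2, or about 58 degrees.

A 384-pixel box spans 384 × 0.85, or about 326 Å, enough for several turns. We can step along each filament by three subunits, 3 × 15.3 or about 46 Å, bin for initial 2D classification, and retain straight, well-resolved classes. Segments from each filament should stay in the same half-set so that overlap does not inflate the resolution.

We would then reconstruct from a featureless cylinder about 110 Å wide, using C1 point symmetry because the filament is polar, and let rise and twist refine before returning to unbinned data. Every subunit carries the substitution, so helical averaging reinforces the very interface we want to see.

We can be very confident of getting filaments and reasonably hopeful of a map near 3 Å, with side-chain detail depending on ice quality and local order.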